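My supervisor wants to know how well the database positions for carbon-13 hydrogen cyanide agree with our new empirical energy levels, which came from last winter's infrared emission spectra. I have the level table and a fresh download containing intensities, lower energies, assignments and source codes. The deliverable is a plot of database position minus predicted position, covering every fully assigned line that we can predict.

Looking up upper levels directly would mean trusting every P, Q and R. Those letters can be wrong wholesale while the other columns stay correct, and each unit of error in upper J would give me a false residual near 3J cm⁻¹. I don't know whether this isotopologue suffers, so I'll count.

First I'll pair the download with its source list on lower-state assignment, position and intensity alone. Wherever upper labels differ, I'll choose the allowed trusted level at E″ + ν and fix branch and parity. Only then will I compute residuals, with no cutoff, reporting relabellings separately.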